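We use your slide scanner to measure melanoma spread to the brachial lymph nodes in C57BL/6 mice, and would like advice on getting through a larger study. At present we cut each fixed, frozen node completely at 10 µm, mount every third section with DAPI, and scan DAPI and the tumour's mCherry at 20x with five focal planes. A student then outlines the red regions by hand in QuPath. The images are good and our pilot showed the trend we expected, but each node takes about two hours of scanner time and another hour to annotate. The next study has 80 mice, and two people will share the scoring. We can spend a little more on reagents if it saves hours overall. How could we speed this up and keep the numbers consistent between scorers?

Scan less and automate the outlining, testing both on your pilot material first.

1. Use 10x and one autofocused plane, which should cut scanning roughly tenfold. Keep 20x for doubtful foci.
2. Try every sixth or ninth section from a random start, keeping spares. This suits total burden but misses some tiny deposits.
3. Batch-run one QuPath pixel classifier with fixed exposures, reporting tumour volume and area fraction.
4. Check what the classifier counts. Follicular dendritic cells may hold drained mCherry without metastasis, shrinking group differences. Stain a few pilot sections for CD21/35 and IgD, and if red follows the follicular networks, exclude them throughout.
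5. Consider a nuclear SOX10 stain if your line expresses it. It simplifies automated counting and excludes captured mCherry, including that in macrophages. Check for melanin masking too.
6. Have both scorers review blinded, mixed groups using written rules, overlapping on 15% of nodes.

Adopt the shortcuts if they reproduce your pilot values after any exclusions, especially in low-burden nodes.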